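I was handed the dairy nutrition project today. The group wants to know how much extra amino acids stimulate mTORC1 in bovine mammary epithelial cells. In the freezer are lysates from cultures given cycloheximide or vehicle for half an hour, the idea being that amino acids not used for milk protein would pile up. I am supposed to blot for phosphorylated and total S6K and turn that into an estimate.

Half an hour without protein synthesis is what catches my eye. GATOR1 needs NPRL2 to restrain mTORC1, and tagged, overexpressed NPRL2 has a half-life of around 15 minutes. At that rate, these cells had only a quarter left when lysed. I could be crediting nutrition for a signal that comes partly from a missing brake.

That rate comes from a single human line, though, and the link to activation is correlational. I cannot calculate the bias in cow cells from it.

So I need fresh cultures. I will remove amino acids for 50 minutes, then return the full mixture, glutamine included, warm and neutral, at its usual concentrations. Dialyzed serum and glucose will stay constant. Ten minutes later I will lyse them beside mock-fed starved cells and compare phospho-T389 over total S6K.

If the group insists on the drug, I will follow NPRL2, cellular amino acids and phosphorylation against vehicle at 0, 5, 10, 15 and 30 minutes, first testing my antibody on NPRL2-depleted bovine cells. Without both rises preceding NPRL2 loss, I can describe only a response to blocked translation.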